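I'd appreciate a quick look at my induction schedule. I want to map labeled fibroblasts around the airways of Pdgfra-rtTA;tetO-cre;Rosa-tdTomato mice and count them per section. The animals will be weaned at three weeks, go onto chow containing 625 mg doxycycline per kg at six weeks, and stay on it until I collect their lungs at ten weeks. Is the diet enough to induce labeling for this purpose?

Yes, use the diet. Chow falls short when lung labeling has to start at birth, because feeding only the nursing mother labels far fewer cells than injecting her pups as well. Your mice will be weaned and eating the medicated food themselves for four weeks, so their dose does not depend on a mother or her milk. Include undosed mice of the same genotype and record the fraction of Pdgfra-expressing cells that are red, as you normally would. Go ahead with your schedule, without adding an injection.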